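A hasty reader, seeing protein persist in frog egg extract, might call that fraction inherently stable. Yet the lysate used to make the protein can add phosphates beforehand, speeding its passage to a heavily phosphorylated form that escapes destruction.

A chemist can be equally misled after heating a biaryl with thiolate to uncap two neighbouring sulfurs. The methyl signals vanish as hoped, but one sulfur may have left too, possibly driven by formation of an aromatic ring. Each procedure manufactures a form that nobody ordered.

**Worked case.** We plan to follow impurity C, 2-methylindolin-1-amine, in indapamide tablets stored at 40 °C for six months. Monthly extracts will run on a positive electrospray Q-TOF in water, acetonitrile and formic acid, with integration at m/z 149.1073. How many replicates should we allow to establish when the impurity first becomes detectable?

Here too, a labile compound undergoes an energetic step, which can divert it into an uncounted form. The amine takes the protein's place, and hydrogen loss, perhaps during spraying, replaces phosphate gain. Every replicate could miss the early traces, making the onset look late.

Choose the ion before the replicate number. Impurity C can give mainly [M+H−2H]⁺, so begin with 147.0917, supported by the weak 149.1073, and let a fresh standard confirm or overrule that choice. Require its retention time, since the aminoindole degradant gives an ion of identical formula. Then check response and ion ratio across concentrations and run order in spiked extracts, and set replication from their scatter.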